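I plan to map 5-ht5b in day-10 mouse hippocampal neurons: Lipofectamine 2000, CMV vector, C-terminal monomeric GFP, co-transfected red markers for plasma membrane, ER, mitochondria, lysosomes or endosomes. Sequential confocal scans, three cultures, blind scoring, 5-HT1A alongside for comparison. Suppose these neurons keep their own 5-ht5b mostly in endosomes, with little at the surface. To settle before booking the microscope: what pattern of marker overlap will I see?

I'll follow one tagged receptor through the neuron. Some hours after lipofection, it is threaded into the ER membrane, where it folds while its GFP matures in the cytosol. It passes through the Golgi and meets the same sorting machinery that sends the neuron's own 5-ht5b to endosomes. If it visits the surface, it should soon be taken back in. After a day or two, most fluorescent copies have had time to arrive, and a brief transfer in warm buffer or prompt fixation gives them little reason to move.

Could CMV expression or the tag send it elsewhere? Excess receptor might back up in the ER or spill onto the surface, and GFP could mask a signal at the extreme C-terminus. To change the map, though, these effects would have to reroute much of the receptor in most cells. Here it is in its native cell type, its loops and tail are intact, and monomeric GFP has little tendency to cluster it. Nothing given suggests that it needs a free C-terminus or an easily saturated partner. I would expect distortion mainly in the brightest cells, so I would image healthy, moderately expressing ones.

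I also wonder whether the receptor ends its life in a lysosome and confuses the picture. Some copies will, but GFP is quenched and degraded once inside, so they should add little. Late endosomes share markers with lysosomes, which will give some real overlap.

I expect you to see green puncta in the soma and dendrites that overlap most strongly with the endosomal marker, though incompletely, since one marker labels only some endosomes. Lysosomal overlap should be partial at most, ER and plasma membrane overlap low, and mitochondrial overlap near chance. By comparison, 5-HT1A should outline the cell surface much more clearly. I would book the microscope.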